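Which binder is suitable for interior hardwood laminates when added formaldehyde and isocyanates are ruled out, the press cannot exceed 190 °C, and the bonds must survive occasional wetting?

Soy flour crosslinked with polyamidoamine-epichlorohydrin (PAE) resin is the best choice. It is used commercially in interior hardwood plywood, contains no added formaldehyde or isocyanate, and tolerates occasional soaking.

Start with about seven parts flour to one part PAE by dry weight, at 35 to 40% solids. Spread 200 g/m² per glue line and press at 120 °C and 1 to 1.5 MPa for about a minute per millimetre of thickness. Soak and redry offcuts three times to check for delamination on your species.

If the binder must be entirely bio-based, use citric acid at 180 to 190 °C, although it needs smooth veneer and darkens the wood. For cold pressing, D3 PVAc is convenient, but check with the supplier, because some grades use crosslinkers that release formaldehyde.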